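How do you know that a reagent stopped at its intended target? In DNA footprinting, chemicals selected to cut at guanine and adenine also cut at an artificial base, aminoallyl-dU. Nobody knows how, but the additional fragments can make protected DNA appear exposed.

Reloading the enzyme SOD1 with copper and zinc restores activity, but can oxidize its cysteines too. Possibly for that reason, the protein may stop aggregating, and the metals receive too much credit. Both treatments change an overlooked site, and the consequence is explained as something else.

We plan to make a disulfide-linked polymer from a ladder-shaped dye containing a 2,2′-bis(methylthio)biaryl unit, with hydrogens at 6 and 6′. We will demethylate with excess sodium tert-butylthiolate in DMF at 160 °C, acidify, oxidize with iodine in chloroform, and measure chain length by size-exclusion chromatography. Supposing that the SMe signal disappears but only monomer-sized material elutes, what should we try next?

A forcing step precedes the measurement, and its product is known only by what it lacks. Any further change would pass unnoticed and be blamed on a later stage.

- The active treatment is hot thiolate, matching the cutting chemicals and the copper.
- The overlooked site is the aryl–sulfur bond, matching the artificial base and the cysteines.
- The false reassurance is SMe loss, matching restored activity.
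- The tempting explanation is weak oxidation or a small cyclic disulfide, which would send us through more oxidants and concentrations.

The comparison cannot name the side product. Separately, we know that this recipe can convert a 2,2′-bis(methylthio)biphenyl chiefly into a dibenzothiophene, with one sulfur expelled. Whether the dye follows suit needs checking, but such a product could never form disulfide chains.

Count sulfurs next, using material taken before iodine treatment. Soft-ionization accurate mass should show a loss of 28.031 for dithiol, 30.047 for disulfide, or 62.019 for ring closure. Strongly deshielded 6 and 6′ protons would support closure. If only one sulfur remains, try shorter or cooler demethylations, monitoring the count each time.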